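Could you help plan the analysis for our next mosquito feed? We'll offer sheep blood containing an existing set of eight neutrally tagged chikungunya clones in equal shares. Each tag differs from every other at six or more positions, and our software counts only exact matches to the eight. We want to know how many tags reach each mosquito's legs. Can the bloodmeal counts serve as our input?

Yes, they can. Chikungunya meals in sheep blood sometimes carry surplus rare G>U calls, so for genome-wide variant counts or nucleotide diversity I'd first compare all twelve substitution types across meals and accompanying mosquito samples. You are counting exact matches to abundant, well-separated tags. A stray G>U can neither create a ninth tag nor turn one into another. Count tags in the meal and legs at comparable depth, apply your usual detection threshold, and take the meal's proportions as the input.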